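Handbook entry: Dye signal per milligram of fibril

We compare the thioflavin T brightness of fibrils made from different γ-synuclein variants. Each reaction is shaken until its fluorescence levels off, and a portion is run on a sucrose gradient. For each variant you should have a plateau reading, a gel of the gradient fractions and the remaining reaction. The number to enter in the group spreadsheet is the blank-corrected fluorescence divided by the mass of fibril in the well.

The natural first move is to take the protein in the 40–50% sucrose layers as the fibril mass. However, dense oligomers can settle there too, inflating the denominator and making a variant's fibrils seem dim. These oligomers stay in suspension during a short spin in plain buffer, so get the mass from that spin.

1. Resuspend the reaction and set some aside as the total. Do not sonicate, because fibril fragments pellet poorly.
2. Centrifuge a known volume at 100,000g for 30 minutes in sucrose-free reaction buffer. This is the step that separates fibrils from dense oligomers.
3. Measure supernatant and total by densitometry or HPLC. Their concentration ratio, supernatant over total, is s. Fibril mass is (1 − s) times the protein mass in the well.
4. Load the supernatant at once, before its composition drifts, on a 10–50% sucrose step gradient. Spin at 113,000g for 4 hours, with unspun reaction, fresh monomer and preformed fibrils in parallel tubes as references.
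5. Quantify all fractions, including the bottom, by SDS-PAGE and correct for volume. Call the share in the monomer control's zone m. Monomer is s × m of the total, and oligomer is s × (1 − m). Compare recovered with loaded protein, because these formulas conceal losses.
6. Inspect both sample gradients' bottom fractions by negative-stain microscopy. If fibrils survived pelleting, extend that spin and confirm that it clears the fibril control. Inspect the pellet as well, and record the signal per mass of pelletable material unless it is clearly fibrillar.
7. Read the supernatant with dye at the same dilution, since soluble species may contribute. Subtract its blank-corrected signal before dividing by fibril mass.

Small or unstable oligomers may register as monomer. Dense oligomers are known mainly from one variant, so check each of yours instead of applying a standard correction.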